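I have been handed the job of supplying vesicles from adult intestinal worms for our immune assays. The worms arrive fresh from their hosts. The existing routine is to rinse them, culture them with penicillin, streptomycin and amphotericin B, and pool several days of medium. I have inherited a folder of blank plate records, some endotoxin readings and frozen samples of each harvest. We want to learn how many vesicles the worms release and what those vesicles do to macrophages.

What could come from a gut and pass all those checks? Mycoplasma could. It has no wall for penicillin to attack, often tolerates streptomycin, seldom shows on routine agar and makes no endotoxin. It can also follow vesicles through purification, so I might count bacteria and mistake their TLR2 stimulation for a worm effect.

I therefore need ciprofloxacin from the start. I will wash at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. That means four 15-minute washes and three one-hour washes, each in fresh solution. All four drugs then go into serum-free RPMI at half strength, renewed daily until I stop, before the worms weaken.

Every day's harvest must pass mycoplasma PCR as well as plating before I pool it. The older batches stay labelled as unknown until I test the frozen samples.

The evidence for these doses is narrow, so I will compare mycoplasma, motility and vesicle activity with and without ciprofloxacin in our worms.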